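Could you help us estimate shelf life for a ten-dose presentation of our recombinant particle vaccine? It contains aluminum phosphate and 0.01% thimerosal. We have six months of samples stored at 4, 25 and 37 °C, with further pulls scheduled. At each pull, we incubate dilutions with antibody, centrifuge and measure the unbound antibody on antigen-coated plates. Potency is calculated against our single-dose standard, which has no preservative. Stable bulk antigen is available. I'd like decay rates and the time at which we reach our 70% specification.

Your potencies are inferred from antibody that the vaccine failed to capture, so weaker color is reported as more antigen. The liquid carrying that antibody also carries thimerosal, which can reduce the maximum signal and change the slope, seemingly by acting on the antibody or plate coating. Your standard experiences neither effect. The resulting shelf life could be too long, by an unknown amount, and expressing results relative to day zero is no guarantee of correction. Settle the calibration before fitting rates.

1. Confirm coating and antibody concentrations with a checkerboard, and cover the curve in roughly 1.5- to 2.2-fold steps. Compare freely fitted, unstressed curves with and without thimerosal. Keep your existing calibration only if they coincide.

2. Otherwise, run every pull beside an unstressed reference with the same antigen, adjuvant, buffer and thimerosal. Because refrigerated vials can decay too, prepare it from stable bulk each assay day, adding preservative at a fixed interval before testing. Read the 4 °C samples against it as well. This fresh-reference approach is sensible but untested, so check that independent preparations agree.

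3. Mix suspensions 1:1 with casein containing 0.05% Tween-20 and block for one hour. Make identical serial dilutions, add antibody and rotate overnight at 4 °C. Centrifuge at 1,600 × g for three minutes and plate the supernatants.

4. Model the reference as signal = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. Carry its plateaus and slope over only to samples of that formulation. Percent remaining equals 100 × reference EC50/sample EC50.

5. Verify curve shape, recovery of 80–120% for known dilutions and relative standard deviations within 20%. Establish the quantification limit. Include antigen-free placebo dilutions and a preservative-free arm with its own reference, since matching conceals immediate preservative damage.

6. If log potency falls linearly with time, estimate the rate k at each temperature. Time to specification is ln(P0/70)/k, where P0 is initial percent potency. Base the claim on the lower confidence bound for real-time refrigerated data, and treat earlier pulls lacking a suitable reference as provisional.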